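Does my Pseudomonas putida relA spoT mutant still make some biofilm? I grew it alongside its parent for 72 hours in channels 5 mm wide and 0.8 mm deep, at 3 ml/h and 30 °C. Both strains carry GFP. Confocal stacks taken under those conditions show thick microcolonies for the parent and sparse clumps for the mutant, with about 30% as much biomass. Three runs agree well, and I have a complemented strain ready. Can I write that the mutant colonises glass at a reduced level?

You cannot say that yet, because you have not tested whether the clumps are attached. Wall shear stress is roughly 6μQ/(wh²), where μ is viscosity, Q is flow rate, w is width and h is depth. Yours is only 1 to 2 mPa, which may leave settled cells and loose aggregates in place. If half your mutant signal were loose and the parent were firmly attached, your roughly threefold defect would really be nearly sevenfold. Agreement between runs does not help, since they all share the bias.

Repeat the experiment with a flush at the end of growth.

1. Use spare parent channels to set its strength. Raise the flow in steps, and choose a rate and duration at which drifting cells disappear and biomass levels off without microcolonies tearing away.
2. Record GFP stacks at marked positions, then flush every channel identically with complete medium at 30 °C. Note the duration and the flow in ml/h, since pump speeds do not transfer between tubing sizes.
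3. Image those positions again. Divide biomass after the flush by biomass before it to get the retained fraction.
4. Go back to 3 ml/h and stain with SYTO 9 and propidium iodide. Measure retained biomass and the membrane-damaged fraction. Look for filaments too, as they suggest inhibited division.
5. Confirm that the parent stayed intact, that the mutant grows planktonically in this medium, and that the complemented strain makes biofilm that withstands the flush.

Viable clumps that remain would justify "reduced biofilm formation". Clumps that leave are "loosely associated cells". For now, you have residual aggregates whose attachment was untested.

The evidence for this bias is qualitative and there is no universal flush setting, so let your paired images show how much it matters. Flushing can also strip real but fragile biofilm. If weak attachment interests you, report the earlier stacks as results too.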